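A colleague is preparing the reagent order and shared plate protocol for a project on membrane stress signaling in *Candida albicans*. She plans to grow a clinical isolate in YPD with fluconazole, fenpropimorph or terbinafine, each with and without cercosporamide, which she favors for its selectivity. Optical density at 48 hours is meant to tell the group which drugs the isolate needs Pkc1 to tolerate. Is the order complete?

The terbinafine wells need a different inhibitor. In one clinical isolate in YPD, cercosporamide strengthens fluconazole and fenpropimorph but fails with terbinafine, although all three block ergosterol synthesis. Staurosporine strengthens all three, and laboratory strains lacking *PKC1* are hypersensitive to terbinafine. As drafted, the protocol could lead everyone who uses it to dismiss Pkc1 for that drug, with the two working pairings lending false reassurance.

The terbinafine section should specify 37.5 ng/mL staurosporine and 2 µg/mL terbinafine in YPD, with OD600 read after 48 hours at 30°C. Alongside the combination, it needs vehicle, terbinafine-only and staurosporine-only wells. The last of these separates the inhibitor's own toxicity from sensitization.

Because staurosporine acts on many kinases, the protocol should describe enhancement as support for Pkc1's involvement and call for gene deletion and restoration before a firm assignment in the project's isolate.

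She should keep cercosporamide for the fluconazole and fenpropimorph wells and add staurosporine to the order.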